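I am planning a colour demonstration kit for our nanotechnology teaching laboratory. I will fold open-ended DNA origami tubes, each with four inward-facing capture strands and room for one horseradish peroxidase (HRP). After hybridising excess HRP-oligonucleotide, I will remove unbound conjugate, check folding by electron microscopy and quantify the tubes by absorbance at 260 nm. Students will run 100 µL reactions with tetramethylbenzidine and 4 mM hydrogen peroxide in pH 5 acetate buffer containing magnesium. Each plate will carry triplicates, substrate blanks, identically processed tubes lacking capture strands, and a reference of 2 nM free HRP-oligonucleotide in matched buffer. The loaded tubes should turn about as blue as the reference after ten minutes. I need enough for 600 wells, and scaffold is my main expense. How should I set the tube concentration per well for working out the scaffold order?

Six hundred wells at 100 µL make 60 mL, so each nanomolar of tubes costs me 60 pmol of finished material. Simply matching the 2 nM reference would mean 120 pmol, or roughly 0.27 mg of a standard M13 scaffold before losses. That assumes one tube gives as much colour as one free conjugate.

Absorbance at 260 nm counts loaded, empty and misfolded tubes alike, along with any leftover staples. Four capture strands and excess conjugate should favour loading, but they cannot put more than one enzyme in a tube, and any unconjugated oligonucleotide could occupy the sites. Good folding under the microscope will not establish how many tubes hold working HRP. All of that would push the required concentration up.

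However, the enzyme that remains after purification may outperform the reference. Dilute free HRP can lose activity on plastic or during exposure to peroxide, and a tube may keep more of it working for ten minutes. The dense negative charge of the DNA also changes the local acidity and may concentrate TMB, some of which is positively charged at pH 5. I think enhancement is quite plausible, though I cannot predict its size, and results are mixed, with labs finding both higher and lower activity for HRP in origami. Correcting for occupancy alone could therefore make me buy considerably more scaffold than I need.

Substrate access worries me little, since both substrates are small and the ends are open. Magnesium should keep the tubes folded over such a short assay. The tubes without capture strands will reveal residual conjugate or colour caused by DNA, and the blanks cover spontaneous oxidation.

Since empty tubes and altered activity could pull in opposite directions, I will set the concentration by colour using one small batch made by the final procedure. I will run twofold dilutions from about 8 down to 0.125 nM against the 2 nM reference under class conditions. The reference must still be blue and unsaturated at ten minutes for a match to mean anything, so I will follow the time course and dilute both if necessary. I will also store the pilot as the kit will be stored. The order will then be 60 pmol times the matching concentration in nanomolar, divided by my measured fractional recovery from scaffold.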